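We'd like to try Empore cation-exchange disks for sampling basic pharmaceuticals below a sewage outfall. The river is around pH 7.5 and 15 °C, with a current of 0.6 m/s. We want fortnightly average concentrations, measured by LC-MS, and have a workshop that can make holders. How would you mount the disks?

You'll be asking a laboratory extraction material to spend weeks outdoors. Suitable binding chemistry says little about endurance, and a collector that doesn't survive can take the whole sample with it.

The related anion-exchange disks, left bare in fast river water, can start losing structural integrity at about seven days and become hard to process. As the cause is unknown, I can only suspect that yours will do likewise, but that would jeopardise every fortnightly value.

Have the holders made to accept a 0.2 µm polyethersulfone membrane. Put out bare and covered spares, lift some on days 4, 7, 10 and 14, and try processing them. Until that settles their lifetime, limit bare exposures to one to four days. Then calibrate the assembly, checking whether the membrane retains your drugs. Covered anion-exchange disks can reach half of equilibrium with some herbicides in six days, so confirm linear uptake before committing to fortnights.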